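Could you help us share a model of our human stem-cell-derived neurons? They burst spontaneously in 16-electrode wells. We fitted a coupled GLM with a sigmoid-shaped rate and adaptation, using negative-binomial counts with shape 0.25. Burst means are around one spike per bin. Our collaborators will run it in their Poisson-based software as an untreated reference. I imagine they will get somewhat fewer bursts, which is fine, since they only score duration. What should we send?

Bursts like yours arise when neurons excite one another enough to keep the network firing. In the model, that activity sits near a ceiling, where surplus spikes achieve little but a string of silent bins can bring it down. Your count distribution supplies those silences: about two thirds of burst bins are empty, against just over a third with Poisson. Its extra noise thus seems to stop bursts more than start them, which puts duration at risk.

1. Send the sampler along with the parameters. Have your collaborators multiply each predicted mean by a fresh Gamma(shape 0.25, scale 4) draw, separately for each electrode and bin, before Poisson sampling. This recovers your distribution exactly.
2. Warn them that omitting the multiplier will probably give plenty of bursts that last too long. The scarcity you imagined is expected if they refit with a Poisson likelihood.
3. Ask for free runs with and without the multiplier, and compare durations and intervals with your wells. The supporting evidence is narrow and qualitative, so measure the difference in your cells.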